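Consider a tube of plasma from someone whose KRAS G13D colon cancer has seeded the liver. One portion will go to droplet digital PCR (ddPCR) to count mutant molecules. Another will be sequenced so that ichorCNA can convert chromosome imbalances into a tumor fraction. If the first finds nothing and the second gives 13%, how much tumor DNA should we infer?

Most people would cap the answer at ddPCR's detection limit. But ddPCR needs one particular mutation to reach the reaction, whereas ichorCNA pools evidence across the genome. One therefore cannot bound the other, and in this cancer some ddPCR negatives do exceed 5%.

Read depth also varies without tumor, so small imbalances are hard to measure. Scores plateau near 5% in some datasets, while in many they fall lower, even to zero with tumor DNA present.

Hence, measure your floor with low-burden patients and healthy samples outside the reference panel. If 13% lies well above it, test a second tumor mutation. Accept the estimate as approximate if that is found, and otherwise record it as unresolved.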